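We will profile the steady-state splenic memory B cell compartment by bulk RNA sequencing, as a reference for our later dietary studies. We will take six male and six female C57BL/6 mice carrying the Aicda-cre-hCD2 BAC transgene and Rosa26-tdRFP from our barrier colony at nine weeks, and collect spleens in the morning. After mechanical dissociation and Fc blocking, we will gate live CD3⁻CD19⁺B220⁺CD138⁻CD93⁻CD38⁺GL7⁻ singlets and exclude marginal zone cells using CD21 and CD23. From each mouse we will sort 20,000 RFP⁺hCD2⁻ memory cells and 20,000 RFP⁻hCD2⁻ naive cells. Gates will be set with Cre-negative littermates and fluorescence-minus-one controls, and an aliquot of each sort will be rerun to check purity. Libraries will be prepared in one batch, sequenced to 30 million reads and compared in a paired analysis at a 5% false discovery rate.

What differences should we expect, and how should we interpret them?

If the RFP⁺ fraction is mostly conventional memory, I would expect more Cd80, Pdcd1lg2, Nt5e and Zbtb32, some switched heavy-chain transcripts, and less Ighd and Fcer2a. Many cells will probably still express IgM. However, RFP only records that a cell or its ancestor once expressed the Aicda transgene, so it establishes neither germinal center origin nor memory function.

Could a cell turn red without ever meeting antigen? Any brief Cre expression during development would leave naive descendants that pass every gate, and neither Cre-negative controls nor purity reruns would expose them. Memory is scarce in unimmunized nine-week-old barrier mice, so labeling just a few percent of naive cells could supply most of your sort. This is a risk to check in your own colony, since such labeling may differ between laboratories.

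Before committing the cohort, compare RFP frequency in transitional T2 cells and in your mature gate in a few matched mice. Similar frequencies would suggest that development explains most of the label. Unless transitional labeling is negligible by comparison, require class switching or CD73, CD80 or PD-L2 alongside RFP, pooling mice if needed and accepting the loss of marker-negative unswitched memory.

With the present gate, weak differences could simply reflect dilution by naive cells and would not show that memory resembles naive. A later dietary effect could likewise be a change in the mixture.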